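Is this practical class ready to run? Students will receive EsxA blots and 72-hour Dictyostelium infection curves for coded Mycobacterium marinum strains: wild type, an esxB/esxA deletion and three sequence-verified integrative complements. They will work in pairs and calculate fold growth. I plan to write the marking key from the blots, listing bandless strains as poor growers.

Best answer: Your key assumes that function tracks quantity. Yet a response near its limit barely moves when its input falls. In ion channel work, a large cut in a pore-modifying reagent can slow modification only slightly, probably because exposure of the site sets the pace.

If growth is similarly insensitive to EsxA, you could mark correct answers wrong.

Indeed, a complement with no detectable EsxA can grow about as well as wild type, probably on amounts too small to see. Not every clone need do so, so write the key from the curves, using at least three independent infections. Score rescue from fold growth as (complement − mutant)/(wild type − mutant), and have students describe expression separately.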